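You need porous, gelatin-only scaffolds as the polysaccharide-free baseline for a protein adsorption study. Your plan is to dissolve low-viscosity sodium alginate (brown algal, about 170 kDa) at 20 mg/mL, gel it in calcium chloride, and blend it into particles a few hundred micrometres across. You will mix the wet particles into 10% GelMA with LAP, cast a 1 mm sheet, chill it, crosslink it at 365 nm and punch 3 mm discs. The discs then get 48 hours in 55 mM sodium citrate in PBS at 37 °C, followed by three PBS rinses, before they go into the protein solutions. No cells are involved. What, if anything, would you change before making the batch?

The scaffold has to end up free of polysaccharide, yet you are making its pores with one, so what matters is whether the alginate actually leaves. Visible pores would show only that the particles have dissolved.

Citrate at 55 mM should remove the calcium readily, and small molecules cross a 1 mm sheet within hours. Light penetration should be adequate at that thickness, and crosslinked GelMA should survive the warm soak. None of those steps worries me much.

The freed chains are the difficulty. Despite the low-viscosity label, 170 kDa alginate forms charged coils tens of nanometres across, comparable to or larger than the likely mesh of 10% GelMA. Very short chains would diffuse out, but escape slows steeply as chain size passes the mesh size. Pores open to the surface should empty, while enclosed ones could remain pockets of alginate solution. Results differ between labs, however, on whether alginate this long stays trapped in GelMA. More citrate achieves nothing once the calcium is gone, and doubling the soak would probably leave a substantial remainder. Packing in more particles would connect more pores, but weaken the discs without guaranteeing clearance.

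The amount could matter. With particles making up half the volume, you start with roughly one part alginate to five parts GelMA by mass. Even a fraction of that could bind positively charged proteins and inflate your baseline. Alginate lyase would shorten the chains, but it introduces another protein and leaves you needing to prove removal.

I would replace the alginate with particles of unmodified gelatin, from the same source as your GelMA. Blend a chilled 10% gel, mix it into GelMA cooled to just above its setting point, then promptly cast, chill and crosslink. Leach in PBS at 37 °C, without citrate. Anything retained is then gelatin. Check one disc for intact pores, and wash until protein release is negligible. I am fairly confident your original method would retain alginate, though unsure how much, and would switch before making the batch.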